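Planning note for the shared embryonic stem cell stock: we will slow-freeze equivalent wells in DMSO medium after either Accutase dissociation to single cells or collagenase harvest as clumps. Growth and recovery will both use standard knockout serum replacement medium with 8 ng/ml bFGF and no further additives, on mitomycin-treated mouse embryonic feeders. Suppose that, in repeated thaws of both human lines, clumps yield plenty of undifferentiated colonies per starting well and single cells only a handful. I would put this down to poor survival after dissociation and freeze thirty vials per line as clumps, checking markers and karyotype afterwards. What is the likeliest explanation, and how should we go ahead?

Human embryonic stem cells depend on their neighbours. When they lose E-cadherin contacts, ROCK-driven actomyosin contraction rises and many die by apoptosis. This medium contains no ROCK inhibitor, and 8 ng/ml bFGF would not substitute for one. Cells in clumps keep their contacts and local signals through freezing and replating, so the supposed result is what I would expect.

Could something else produce it? Accutase is gentle and readily washed out, making lingering enzyme an unlikely cause. Poor feeders or residual mitomycin should affect both arms, yet the clumps recover well. DMSO penetration and ice propagation would, if anything, put large clumps at a disadvantage. Counting per equivalent starting well also makes this a fair practical comparison, since dissociation supplies far more potential colony founders and still yields fewer colonies. Repeated thaws of two lines argue against a bad vial or a quirk of one line.

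I also wonder what the survivors would do to the stock over time. Regrowing from a handful of single cells creates a bottleneck in which variants resistant to apoptosis can take over. Plentiful recovery from clumps reduces that pressure, which again favours the proposed method. The comparison doesn't separate death caused by dissociation from additional freezing injury to isolated cells, but that distinction wouldn't change the banking decision.

I am confident that poor survival of dissociated cells, probably compounded by freezing and thawing, is the likeliest explanation. I would go ahead with thirty vials per line as clumps, then check markers and karyotype on a thawed vial of each as planned.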